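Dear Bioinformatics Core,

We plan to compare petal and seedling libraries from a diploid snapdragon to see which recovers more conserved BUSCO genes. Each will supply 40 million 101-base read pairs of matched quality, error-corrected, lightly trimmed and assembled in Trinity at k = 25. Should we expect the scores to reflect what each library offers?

Dear colleague,

Putting two candidates through one procedure can hide the merits of the one it suits less. The repair enzyme APE1, for instance, barely cuts peptide-bearing DNA lesions in the buffer used for ordinary ones, though it cuts them in another.

For that to happen, the candidates must need different conditions. With trimming, such a difference arises between assemblers. SOAPdenovo-Trans can lose half its BUSCO recovery on lightly trimmed reads at k = 25. It needs corrected reads and a Q15 sliding window, at the cost of nearly a quarter of them, and can then rival Trinity at k = 21.

Your libraries have matched quality and both go into Trinity, so that mismatch is absent. Expect the library sampling more genes adequately to score higher. Light trimming usually makes Trinity slightly more complete, and we will run both as you propose.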